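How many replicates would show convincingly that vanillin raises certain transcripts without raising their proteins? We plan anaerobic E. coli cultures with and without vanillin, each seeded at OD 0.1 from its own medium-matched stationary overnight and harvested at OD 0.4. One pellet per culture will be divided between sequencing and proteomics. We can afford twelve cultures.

Most people would worry about culture-to-culture variation between the RNA and protein samples, but your shared pellet removes that. I would look at the short interval since the previous growth conditions. Organisms live partly on what they acquired earlier, so a brief test also measures their past. Predatory bugs recently given rich food eat few of the poorer prey offered next, probably because they still have reserves.

Your cells' reserve is stable protein, and a quarter of the harvest is inherited biomass. An untreated fermenting overnight builds up acetaldehyde and can express detoxification genes more strongly than a treated one that has cleared its vanillin. Extra replicates would then only make a misleadingly low protein ratio more precise.

After two doublings, raised mRNA with flat protein may mean that the control brought the protein with it. This is unproven, but matching the media doesn't prevent it, and the genes involved needn't be familiar stationary-phase ones. Run three cultures per condition as planned, measuring the proteins in each inoculum too. Start the other three per condition from precultures kept exponential for about eight doublings, and let them grow through more doublings before harvest. If carryover is responsible, their protein ratios should move toward the mRNA ratios.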